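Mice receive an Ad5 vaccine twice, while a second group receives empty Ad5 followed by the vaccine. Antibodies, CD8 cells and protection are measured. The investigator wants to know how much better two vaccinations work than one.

**Why might this comparison mislead?**

Earlier Ad5 usually reduces or abolishes antibody and CD8 responses to the encoded antigen, inflating the prime's apparent benefit.

**Which comparison should come first?**

Add mice given buffer and then vaccine. Subtract their mean log response from that of twice-vaccinated mice.

**Is suppression guaranteed?**

No. Results are mixed across labs, and antibodies to fiber-displayed epitopes or Friend virus antigens can rise. Check your system by calculating empty-first minus buffer-first separately for antibodies, T cells and protection.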